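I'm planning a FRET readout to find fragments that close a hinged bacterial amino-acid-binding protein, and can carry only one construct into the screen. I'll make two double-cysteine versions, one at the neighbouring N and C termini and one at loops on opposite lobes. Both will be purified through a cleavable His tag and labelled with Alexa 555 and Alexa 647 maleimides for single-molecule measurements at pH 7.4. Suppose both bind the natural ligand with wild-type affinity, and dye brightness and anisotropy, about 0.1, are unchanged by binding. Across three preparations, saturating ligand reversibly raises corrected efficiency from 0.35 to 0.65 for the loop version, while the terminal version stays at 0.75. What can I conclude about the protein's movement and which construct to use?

Start with what could change the loop signal without any movement. Ligand could quench a dye or restrict its rotation, but brightness is unchanged and anisotropy stays low, so neither is a persuasive explanation. Wild-type affinity argues against labelling having seriously distorted the protein, while reversibility across three preparations makes aggregation or a bad batch unlikely. Random labelling also gives molecules with two identical dyes, but ordinary single-molecule selection excludes those.

The rise from 0.35 to 0.65 therefore points to the loops coming closer. Assuming a Förster radius near 5.1 nm, the apparent dye separation falls from about 5.7 to 4.6 nm. That is a plausible size for hinge closure, although flexible linkers make it only an approximate guide to backbone movement.

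The terminal result does not contradict this. FRET reports the separation of one pair of points, and neighbouring termini probably sit on the same lobe, travelling together as it swings. That construct binds normally, so it is unlikely to be dead. Nor is 0.75 so near the ceiling that a comparable displacement would be hidden. Its constant signal simply suggests that those two positions keep roughly the same spacing.

What you cannot extract from these averages is the hinge angle, whether twisting accompanies closure, or whether the empty protein occasionally closes by itself. None of those needs resolving before you screen.

I would conclude that ligand brings the labelled loops together, as expected for closure, and take the loop construct forward. I am very confident of that choice, and somewhat less sure of the exact geometry. Run ligand-free and ligand-saturated controls at the screening solvent concentration, and check that hits leave dye brightness and lifetime behaviour consistent with real energy transfer, since fragments can fluoresce or quench where the natural ligand does not. Expect weak fragments to give smaller shifts, and remember that any which bind without closing the protein will go unseen.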